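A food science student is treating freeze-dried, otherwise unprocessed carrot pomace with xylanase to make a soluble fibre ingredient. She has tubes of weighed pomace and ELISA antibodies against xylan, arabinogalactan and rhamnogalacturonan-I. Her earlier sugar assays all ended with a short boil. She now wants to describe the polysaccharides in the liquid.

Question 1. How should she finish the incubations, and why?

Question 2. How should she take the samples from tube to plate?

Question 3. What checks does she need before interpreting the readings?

Answer 1. She should end the digests with 5 minutes on ice and leave out the boil. In liquid from un-pretreated biomass, brief heating can take away much of the arabinogalactan and rhamnogalacturonan-I signal, so her ingredient could seem poorer in these glycans than it is. The likely cause is precipitation of proteins that carry them. If so, removing the pomace before boiling would not help.

Answer 2. She spins the chilled tubes for 15 minutes at 4,000 × g and 4 °C, then passes the cold liquid through low-binding 0.2 µm filters. She snap-freezes single-use aliquots for storage at −80 °C, freeze-drying them if they are too dilute. One aliquot goes to a total sugar assay, and the others thaw on ice immediately before use. For composition, she dries 50 µL at 6 µg/mL glucose equivalents in each well. For release, she dilutes all samples equally.

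Answer 3. From the outset she needs enzyme-only blanks and two replicated sets of pomace without enzyme, one heated and one unheated. Boiling both would conceal any loss. Heat is acceptable for an antibody group only if the sets match within replicate scatter. This matters because the evidence is slim and comes from grasses in buffer containing albumin, which may itself promote precipitation. Carrot may differ, and no correction factor exists.

Because chilled enzyme can resume work on a drying plate, she also mixes a little soluble xylan into a clarified control, splits it, and adds xylanase to one half just before coating. A lower signal in that half means she should measure xylan in heat-inactivated aliquots, while measuring pectins and arabinogalactans in unheated ones. Finally, she confirms hydrolysis by reducing sugars or mass spectrometry, since short fragments wash off plates and successful digestion can give a weak xylan reading.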